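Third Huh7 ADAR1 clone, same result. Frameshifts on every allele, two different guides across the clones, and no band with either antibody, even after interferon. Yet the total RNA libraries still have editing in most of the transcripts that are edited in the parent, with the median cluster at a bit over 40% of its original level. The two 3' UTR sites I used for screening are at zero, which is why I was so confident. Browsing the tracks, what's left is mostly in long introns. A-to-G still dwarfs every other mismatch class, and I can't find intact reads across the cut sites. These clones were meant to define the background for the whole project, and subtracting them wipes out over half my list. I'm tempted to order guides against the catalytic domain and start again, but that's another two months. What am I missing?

You're most likely seeing ADAR2, so your clones can be complete ADAR1 knockouts without being editing-free. ADAR2 is nuclear and can edit Alu clusters across many pre-mRNAs, which total RNA libraries sample heavily through long introns. Your two 3' UTR sites are evidently ADAR1-specific, so they reported the knockout correctly but couldn't reveal the other enzyme. With two guides, frameshifts on every allele and no protein after interferon, I'd trust the clones and hold off on new ADAR1 guides.

ADAR2 sustains little repeat editing in some lines, so confirm it in yours. Check ADARB1 expression in your existing libraries today, along with ADAR2-preferred sites such as those in FLNA, CYFIP2 and COG3, wherever you have coverage. Then treat one or two clones and the parent with two independent ADARB1 siRNAs at 10 to 20 nM, alongside a non-targeting control. Harvest at 72 to 96 hours, confirm knockdown by qPCR and amplicon-sequence five to ten of the surviving clusters. Use DNase and no-RT controls, because genomic DNA amplifies with intronic primers and would mimic lost editing. A substantial drop gives you the answer in about two weeks.

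If editing holds despite good depletion, the less likely possibility is a truncated ADAR1 made by exon skipping or downstream initiation. Look for junctions bypassing the cut sites, check that one antibody recognizes the C terminus, and try ADAR1 siRNAs against the deaminase-coding region. Only a response there would justify your catalytic-domain guides.

Meanwhile, stop subtracting the knockout calls, because that discards real editing. Compare edited and unedited counts between parent and clones, using a beta-binomial model with the clones as replicates, and classify sites as fully, partly or not ADAR1-dependent. A cluster that falls to 40% has still lost most of its editing. Analyse introns and UTRs separately, and remove artefacts using SNP and alignment filters, ideally with Huh7 DNA sequence. Treat unchanged calls that pass these filters as unresolved for now.

To define the project's background, knock out ADARB1 in the clones you already have. A high-efficiency Cas9 RNP pool gives an early look before cloning, and this time you can screen with the surviving intronic sites. Call clusters independently in the double knockout clones to check that the A-to-G excess has gone, then recount the parent's clusters in them wherever coverage is adequate. As a starting rule, accept those that lose at least 85% of their parental editing, label essentially unchanged ones false and leave the rest ambiguous.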